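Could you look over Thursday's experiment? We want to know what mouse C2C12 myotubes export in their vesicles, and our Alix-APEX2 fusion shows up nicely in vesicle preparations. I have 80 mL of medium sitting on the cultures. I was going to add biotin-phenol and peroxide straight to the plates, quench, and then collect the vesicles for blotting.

Collect the vesicles first. On the plate, your myotubes may label strongly while the vesicles stay blank, and concentrating them later will not help. Clear the untreated medium, ultrafilter it about tenfold, and pellet with polymer. Without disturbing or lysing the pellet, apply 500 µM biotin-phenol for 30 minutes, then 1 mM peroxide for one minute. Quench, wash and lyse. Label the myotubes on their own. This advice is extrapolated from limited HEK293 evidence, so check for a smear above that of a second pellet with peroxide omitted.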